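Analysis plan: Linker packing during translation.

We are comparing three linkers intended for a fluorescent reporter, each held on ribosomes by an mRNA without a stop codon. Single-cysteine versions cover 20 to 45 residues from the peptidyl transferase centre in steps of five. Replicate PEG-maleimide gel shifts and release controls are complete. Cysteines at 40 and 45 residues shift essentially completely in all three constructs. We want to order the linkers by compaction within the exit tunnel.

The customary analysis equates less labelling with more burial, which can mislead when exposed cysteines plateau at different levels in different constructs. All three linkers label fully once outside the tunnel, so that problem is absent and the customary analysis applies.

We will calculate the background-corrected shifted band as a share of both bands, average the replicates and compare linkers at matching positions without rescaling. The linker whose labelling stays low farthest from the peptidyl transferase centre will rank as most compact. Linkers that differ by no more than replicate scatter will be reported as unresolved.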